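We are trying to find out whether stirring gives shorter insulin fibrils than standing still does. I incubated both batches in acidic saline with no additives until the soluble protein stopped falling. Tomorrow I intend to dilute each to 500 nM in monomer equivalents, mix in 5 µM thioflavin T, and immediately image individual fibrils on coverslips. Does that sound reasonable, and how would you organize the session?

Your 5 µM stain is a sensible choice, so go ahead. Thioflavin T becomes a concern when it is in the tube while dilute protein assembles, because it can change how much aggregate forms. With full-length p53, for instance, 10 µM can be inhibitory, and live imaging is best started at 1 µM. Your insulin finished assembling without additives and will meet the dye only at the microscope. There is no reason to regrow it in a series of dye concentrations.

1. Filter the dye stock and measure its concentration by absorbance.
2. Dilute both batches into the same staining buffer. Pipette gently and identically, since shear breaks fibrils.
3. Allow the same short settling time on each coverslip, and prepare a blank containing only buffer and dye.
4. Record fields at preset positions with identical illumination and exposure.
5. Trace well-separated fibrils, and tally those too short to resolve separately.

Compare the length distributions, and repeat with independent batches before attributing a difference to stirring.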